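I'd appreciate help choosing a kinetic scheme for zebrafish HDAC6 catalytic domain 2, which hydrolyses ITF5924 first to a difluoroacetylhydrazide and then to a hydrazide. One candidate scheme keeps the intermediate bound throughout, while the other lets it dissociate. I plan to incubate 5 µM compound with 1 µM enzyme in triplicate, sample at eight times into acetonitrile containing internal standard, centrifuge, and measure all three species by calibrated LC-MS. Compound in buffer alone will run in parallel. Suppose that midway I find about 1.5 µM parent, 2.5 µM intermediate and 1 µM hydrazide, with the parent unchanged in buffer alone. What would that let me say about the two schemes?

The useful comparison is between the amount of intermediate and the number of sites available to hold it. The isolated domain has one active site, so a scheme in which the intermediate never leaves allows at most 1 µM of it at any time. You would have 2.5 µM. The three species also sum to the 5 µM you started with, so there is no sign of missing material.

Acetonitrile denatures the enzyme and releases whatever is bound, so could the workup make a bound intermediate look free? LC-MS does report bound and free material together, but release can contribute only the 1 µM already allowed for. To explain the excess, the workup would have to create another 1.5 µM of intermediate or inflate its measurement 2.5-fold. The parent survives the same handling in your buffer control, denaturing enzyme is not a plausible source of extra turnovers, and calibration, the internal standard and the closed mass balance all argue against so large an error. Any inactive enzyme in the stock would reduce the binding capacity and strengthen the argument. Sample preparation therefore does not change the reading.

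At that time point, at least 1.5 µM of the intermediate, or 60% of it, must be free in solution. This does not require every molecule to leave before the second hydrolysis, but it does make release a major route. Fitting all eight time points will give you apparent rates for its formation and consumption.

You could reject the scheme in which the intermediate stays bound throughout. Use the one in which the difluoroacetylhydrazide dissociates, with rebinding for its subsequent enzymatic hydrolysis to the hydrazide.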